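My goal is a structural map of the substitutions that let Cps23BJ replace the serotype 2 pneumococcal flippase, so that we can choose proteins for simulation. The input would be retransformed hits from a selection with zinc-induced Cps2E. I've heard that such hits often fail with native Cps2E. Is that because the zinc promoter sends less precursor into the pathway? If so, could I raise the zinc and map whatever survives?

The failures are real. Plan on about two-thirds of your confirmed variants being unable to support growth with native Cps2E. A map of all the hits would mostly display substitutions that don't provide the replacement you want to explain.

Your explanation is a likely one, but it hasn't been demonstrated. Native entry may overwhelm a weak flippase, yet differences in added metals or flippase expression could also produce the effect. Surviving more zinc therefore can't qualify a variant for your map.

Sort the alleles before you simulate anything. In a strain with native Cps2E, keep an extra, inducible native flippase expressed while introducing each variant at the normal flippase locus. Compare serial dilutions on your intended medium with and without inducer, using the native flippase and unmutated Cps23BJ as references. Remove the extra copy from uninduced growers to eliminate leaky expression, then verify growth and capsule. Don't exclude a variant merely for low capsule yield.

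Mark the failures separately as rescuing only under selection, and build your replacement map and simulation shortlist from those that pass.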